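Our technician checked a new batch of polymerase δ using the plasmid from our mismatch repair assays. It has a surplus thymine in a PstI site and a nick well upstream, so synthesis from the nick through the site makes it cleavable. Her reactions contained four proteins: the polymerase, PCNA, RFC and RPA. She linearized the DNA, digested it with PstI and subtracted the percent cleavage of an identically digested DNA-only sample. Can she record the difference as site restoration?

Subtracting a DNA-only blank is standard, and its weakness is that it misses nicks made during incubation. That matters when Mlh1-Pms1 cuts beside the extra thymine, because PstI can nick the opposite strand and release fragments from unrepaired DNA. The blank must then retain everything except polymerase.

None of her four proteins is an endonuclease, however, and the starting nick is distant. Her subtraction stands. She can calculate 100 × fragments / (fragments + full-length linear DNA) for both samples and record the difference as restoration by synthesis.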